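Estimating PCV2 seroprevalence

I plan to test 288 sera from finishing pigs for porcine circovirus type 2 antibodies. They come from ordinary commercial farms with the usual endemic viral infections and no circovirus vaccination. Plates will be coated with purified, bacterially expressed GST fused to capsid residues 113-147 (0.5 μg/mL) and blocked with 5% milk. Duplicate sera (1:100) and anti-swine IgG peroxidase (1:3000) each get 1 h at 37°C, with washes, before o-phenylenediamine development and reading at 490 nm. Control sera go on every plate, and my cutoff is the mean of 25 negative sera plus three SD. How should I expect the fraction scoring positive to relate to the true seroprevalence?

The colour reports any pig IgG retained in the well, so I first ask what would stick if these pigs had never met PCV2. Antibodies to PRRS virus, parvovirus or influenza would need to recognise this particular 35-residue peptide, and those viruses are unrelated. PCV1 is the more credible candidate, but its strongest cross-reactivity involves the replicase, while this capsid region contains a type-specific epitope. I doubt cross-reaction would add many positives.

IgG could also bind GST or residual E. coli protein. With a light, purified coating, I expect little signal from either, and a cutoff from comparable farm-reared negatives absorbs that background. Without PCV2, I would see readings clustered near the negatives, with perhaps a few percent at most crossing the line.

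What could hide a real signal? A short fragment misses conformational epitopes, so weak responders and recently infected pigs may score negative. Most exposed finishers have had weeks to seroconvert, though, and their maternal antibody has waned. As a rough illustration, 90% sensitivity and 97% specificity would turn a true 80% into 73%.

I would therefore expect the positive fraction to track true seroprevalence reasonably well, probably falling modestly below it where infection is common. The plan is sound for that estimate.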